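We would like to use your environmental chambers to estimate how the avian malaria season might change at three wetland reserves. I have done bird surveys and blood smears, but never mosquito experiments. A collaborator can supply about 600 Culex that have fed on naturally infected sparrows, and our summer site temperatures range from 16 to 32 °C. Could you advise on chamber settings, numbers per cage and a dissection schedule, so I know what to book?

I would book five chambers for five weeks, at 16, 20, 24, 28 and 32 °C, with 70 to 80% humidity and your summer day length. Give each two cages of 60 females with 10% sucrose, mixing donor birds evenly. With only three chambers, use 18, 24 and 30 °C.

Dissect about 18 per temperature on five dates, checking midguts for oocysts and salivary glands for sporozoites. Try days 4, 6, 8, 11 and 14 after feeding at 28 and 32 °C; 6, 9, 12, 15 and 18 at 24 °C; and 10, 16, 22, 28 and 34 in the cooler chambers. Heat can stop established oocysts yielding sporozoites in human falciparum malaria. Your parasite may differ, so check by dividing each temperature's plateau gland prevalence by its oocyst prevalence.

Record deaths daily, since the season depends on mosquitoes surviving until infectious. Arrange delivery within a day of feeding, confirm containment requirements, and practise dissecting spare mosquitoes beforehand.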